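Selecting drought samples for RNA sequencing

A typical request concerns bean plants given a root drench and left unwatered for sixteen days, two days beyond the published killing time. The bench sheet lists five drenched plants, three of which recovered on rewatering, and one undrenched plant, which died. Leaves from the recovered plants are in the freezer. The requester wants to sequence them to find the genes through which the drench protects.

Only one undrenched plant appears on the sheet, so there is no demonstrated protection for sequencing to explain.

1. Hold the order. These counts give a one-sided Fisher's exact p-value of 0.5, and the frozen leaves may reflect ordinary recovery.
2. Trace the killing time to its untreated sample size, n. With no survivors, the 95% upper limit on survival is 1 − 0.05^(1/n). The source may have used one plant, and half could survive even with two extra dry days. Only untreated runs in our pots can tell us whether that happens here.
3. Repeat with equal, randomized groups, assuming some controls will recover. Allow about 26 each to distinguish 90% survival from 50%. Six each is the minimum and reveals only very large effects.
4. Choose an injury measure beforehand, such as electrolyte leakage, and apply it to both groups, because plants that look recovered may be damaged.
5. Release the order once drenched plants outperform concurrent controls. Include tissue from both groups, so that normal recovery is not attributed to the drench.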